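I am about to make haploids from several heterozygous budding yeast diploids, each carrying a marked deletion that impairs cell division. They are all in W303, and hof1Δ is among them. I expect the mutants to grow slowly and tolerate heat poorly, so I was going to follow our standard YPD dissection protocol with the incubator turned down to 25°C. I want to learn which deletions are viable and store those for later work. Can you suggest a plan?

Choose the medium as carefully as the temperature. Your protocol would probably lose hof1Δ altogether, since in W303 its spores die on YPD at 25°C. Most survive at 25°C on synthetic glucose medium.

Dissect that strain directly onto nonselective synthetic complete plates, making sure that they supply adenine, uracil, histidine, leucine and tryptophan. Give the colonies around four to seven days at 25°C or slightly less. Stay on synthetic medium when you score, patch, mate and grow cells for storage, as rich medium remains harmful after germination. Freeze a few independent, typically small isolates early, because unusually large ones may carry suppressors.

The evidence does not extend to your other deletions, so let each one show you what it needs. Put tetrads from the same sporulation on rich and synthetic agar, at 25°C and at a cooler temperature. Choose the condition that comes closest to one mutant colony per wild-type colony, and retain YPD wherever it already achieves that. Do not declare a gene essential merely because its mutants are missing from YPD.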